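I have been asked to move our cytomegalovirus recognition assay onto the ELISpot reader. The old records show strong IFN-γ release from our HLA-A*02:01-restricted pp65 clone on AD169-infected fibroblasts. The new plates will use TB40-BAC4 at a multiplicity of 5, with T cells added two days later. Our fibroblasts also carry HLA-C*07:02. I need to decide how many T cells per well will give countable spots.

First, I must allow for TB40-BAC4 giving no spots above background. Scaling down our AD169 signal is unsafe, because that strain delivers unusually abundant pp65, probably enough to be presented before evasion takes hold. TB40-BAC4 lacks US2, US3 and US6, but with less pp65 its US11 appears sufficient. IFN-γ pretreatment may rescue nothing.

I will therefore give those wells the highest T cell input that keeps background low, and titrate down only on peptide-loaded and AD169 targets. With uninfected cells from the same line, I can score (infected − uninfected) / (peptide-loaded − uninfected) at matched inputs.

I also need an HLA-C*07:02-restricted IE-1 clone, since that allotype largely resists US11. If it responds and the peptide control works, a pp65 score near zero points to poor presentation. If both clones see only peptide, I will stain for IE-1.

The evidence is narrow and labs disagree. Engineered T cells present from infection can respond to TB40, so I will pilot timing, dose and effectors separately with one stock before fixing the layout.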